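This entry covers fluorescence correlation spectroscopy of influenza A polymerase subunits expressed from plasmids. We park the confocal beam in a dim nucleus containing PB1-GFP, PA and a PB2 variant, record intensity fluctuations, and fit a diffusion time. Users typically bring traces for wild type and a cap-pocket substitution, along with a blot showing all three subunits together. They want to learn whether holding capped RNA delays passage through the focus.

1. Pull down each variant through PB1, and blot for PA, PB2 and endogenous serine-5-phosphorylated RNA polymerase II (Pol II). Compare Pol II per recovered complex across replicates. A subunit blot alone is insufficient, because losing a slow host partner can shorten diffusion times too.
2. Set aside variants with weakened association. F363A assembles properly, yet sheds most Pol II binding and is roughly four times as mobile by photobleaching. Changing instruments does not remove that ambiguity.
3. Measure cap binding directly, and test cap-dependent transcription beside wild type. F404A preserves Pol II binding and ordinary mobility, but its cap-dependent defect varies between labs for unknown reasons. An unchanged trace says little if your construct still works.
4. Record PB1-GFP with PA alone. This fast dimer helps you recognize nuclei that may lack PB2.
5. Add a second validated mutant when affordable. If the two disagree, suspect an extra defect in the one whose mobility changed.
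6. Word conclusions cautiously. Normal diffusion in a verified mutant argues against a major role for cap binding, although a small active population could escape detection.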